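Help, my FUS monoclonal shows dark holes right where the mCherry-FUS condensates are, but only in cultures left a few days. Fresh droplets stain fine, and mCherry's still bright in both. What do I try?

Your antibody is probably being shut out as the condensates age. FUS droplets can harden into gels or fibrils that exclude IgG or bury its epitope, while mCherry glows without needing anything to get in. The bright mCherry suggests that the protein is still there.

Try these on fresh and aged samples side by side:

- Stain with anti-mCherry and an antibody to a different FUS region, ideally outside the N-terminal low-complexity domain. If either fills the holes, your epitope is masked or modified. If both give only rims, penetration is the likelier problem.
- Improve access by fixing for just 10 minutes in 2 to 4% paraformaldehyde, permeabilizing with 0.5% Triton for 15 minutes and incubating the primary overnight. A labeled anti-mCherry nanobody is much smaller and may enter where IgG cannot.
- Unmask with 1% SDS for 5 minutes after fixation, washing thoroughly, or citrate pH 6 at 95 °C for 10 to 15 minutes. Image mCherry first, because retrieval can destroy its fluorescence.

FRAP on live samples is a useful independent check, as slower recovery in old condensates would support hardening. If nothing fills the holes, quantify using mCherry and confirm by western blot, including the insoluble fraction, that the fusion remains full length.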